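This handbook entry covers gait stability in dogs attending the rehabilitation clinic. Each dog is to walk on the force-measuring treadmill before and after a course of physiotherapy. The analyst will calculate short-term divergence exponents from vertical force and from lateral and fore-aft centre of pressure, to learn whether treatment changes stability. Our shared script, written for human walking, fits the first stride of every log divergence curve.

1. Plot every signal's curve to its plateau for a few dogs before accepting any window. Signals recorded together can bend at very different times. In healthy humans, vertical force bends at roughly 0.5–0.75 stride, lateral centre of pressure at 1.5–2 strides and fore-aft later. Dogs need not match those figures.

2. Draw the step and stride fits on each plot, to see whether they pass the bend or stop short.

3. Add a fit over 10–90% of the rise, a usable alternative whose reliability is not necessarily better. As a trial definition, subtract the starting value, divide by the resulting maximum, and fit the original curve between the times when the rescaled one first reaches 0.1 and 0.9. Subtraction removes the offset due to measurement units.

4. Vary the fixed window slightly, because the slope can depend strongly on it. Keep it only if slopes barely change and it stays within all three rapid rises.

5. Otherwise adopt the 10–90% fit, record its definition and the curve length, and report the physiotherapy effect with both this and the stride fit.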